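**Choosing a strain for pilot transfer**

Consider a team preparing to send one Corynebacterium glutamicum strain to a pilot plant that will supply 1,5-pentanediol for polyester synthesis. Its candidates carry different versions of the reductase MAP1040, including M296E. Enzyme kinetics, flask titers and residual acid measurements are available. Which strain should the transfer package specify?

These data cannot settle the transfer. M296E is slow and unremarkable in flasks, yet reaches about 1.5 times the wild-type batch titer. Reduced aldehyde toxicity is a likelier explanation than lighter ATP and NADPH demand.

First compare wild type, weakly expressed wild type and M296E in duplicate batch fermentations. If both low-activity strains lead, try candidates across the activity range, retaining slow ones with normal flask titers despite leftover acid. Because M296E's lead narrows during feeding with YqhD downstream, name the pilot strain only after fed-batch confirmation.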